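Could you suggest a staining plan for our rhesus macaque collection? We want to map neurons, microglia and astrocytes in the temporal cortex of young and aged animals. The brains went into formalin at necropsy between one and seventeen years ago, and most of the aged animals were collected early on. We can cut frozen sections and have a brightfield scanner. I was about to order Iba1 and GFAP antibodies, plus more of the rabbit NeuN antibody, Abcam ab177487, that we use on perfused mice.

Change the NeuN order first. After years in formalin, detection depends on the particular antibody. In human cortex, ab177487 works at one year but can leave sections nearly blank from about five. Your aged animals could therefore appear to have lost neurons they still have. Start with mouse monoclonal Abcam ab104224, which can reveal neurons after twenty years. Both are monoclonal, so clonality tells you nothing here.

This advice rests on limited human prefrontal material, and laboratories report mixed results. The pilot below checks whether it holds in macaques.

1. Cut 50-μm cryosections from your longest-stored and newest blocks. Run both antibodies on neighboring free-floating sections.
2. Put the sections in tubes of 10 mM citrate with 0.05% Tween 20, pH 6.0. Stand the tubes in boiling water for 20 minutes, then on ice.
3. Quench endogenous peroxidase and permeabilize for one hour in 50% ethanol.
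4. Block for two hours with 10% goat serum and 1% albumin.
5. Leave in primary for 18 hours at room temperature, starting ab104224 at 1:5,000.
6. Give one hour in biotinylated anti-mouse IgG at 1:200, substituting anti-rabbit for ab177487, then one hour in avidin-biotin complex.
7. Develop with glucose oxidase-nickel-DAB for roughly ten minutes. Find a time that suits both storage extremes and keep it for every animal.

Accept an antibody that labels nuclei and some cytoplasm throughout the oldest gray matter. If only old sections are empty, try another antibody. Cresyl violet can confirm that neurons remain, but it fades too and cannot calibrate intensity. Pilot at least two antibodies for each glial marker as well.

Finally, match young and aged animals for time in formalin. Storage tends to weaken NeuN and Iba1 and may strengthen GFAP, which could pass for aging. Keep scanner settings constant, average fields per animal, and regress each stain on fixation years. Where matching fails, include duration as a covariate, remembering that adjustment is unreliable if the groups' storage times do not overlap.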